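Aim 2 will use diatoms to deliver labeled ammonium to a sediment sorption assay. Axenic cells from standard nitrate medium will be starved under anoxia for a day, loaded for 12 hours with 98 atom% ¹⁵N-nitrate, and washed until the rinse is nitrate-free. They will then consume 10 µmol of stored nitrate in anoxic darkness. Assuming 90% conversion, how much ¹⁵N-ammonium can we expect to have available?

Carryover of dissolved tracer is the obvious objection, and washing to a clean rinse answers it. I am less comfortable with calculating a labeled dose from the turnover of a living store. Such a store retains some of what it held before loading, so its output can be right in total amount and still be poor in label.

These cells may keep nitrate from the standard medium right through the starvation, since some diatoms need over two days to use it up. They could make the expected 9 µmol of ammonium with far less than the 8.8 µmol of ¹⁵N that the tracer's purity implies. If sorption is then estimated from label missing in solution, ¹⁵N that was never delivered will be scored as bound to sediment.

This loading procedure can give a store that is only about half labeled, which would mean roughly 4.5 µmol. Please don't adopt that figure, as the evidence for it is thin and strains differ. State the expectation as 9f µmol, where f is the store's ¹⁵N-nitrate divided by its total nitrate. Measure f for every batch in freeze-thaw extracts of at least three samples taken straight after washing. Then assay the ¹⁵N-ammonium actually produced, and divide it by f before deciding that conversion has fallen short or that ammonium has been lost.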